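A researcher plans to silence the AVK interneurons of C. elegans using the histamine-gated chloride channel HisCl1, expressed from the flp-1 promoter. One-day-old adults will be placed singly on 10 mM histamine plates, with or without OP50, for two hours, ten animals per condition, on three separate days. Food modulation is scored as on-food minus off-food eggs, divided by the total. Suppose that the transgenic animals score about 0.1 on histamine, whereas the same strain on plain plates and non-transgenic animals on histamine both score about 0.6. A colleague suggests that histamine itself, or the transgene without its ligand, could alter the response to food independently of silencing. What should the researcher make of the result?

Let's follow the eggs. They are made before and during the assay, wait in the uterus, and are either laid or retained. Laid eggs normally need far longer than two hours to hatch, so essentially all remain countable. A score of 0.6 means four eggs on food for each one off food, whereas 0.1 means about 1.2.

Could histamine itself flatten that ratio? Non-transgenic worms get the same dose and still score 0.6. Could the unliganded channel do it? The same transgenic strain on plain plates also scores 0.6. Either explanation needs a shift of about 0.5, and we see essentially none. The effect requires channel and ligand together, which is just when chloride conductance should silence the neurons.

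At the last step, we lose the absolute egg numbers by taking a ratio. More laying off food and less laying on food can both lower the score, which affects how we describe the phenotype.

The researcher should conclude that silencing the HisCl1-expressing neurons, principally AVK with this promoter, largely removes food modulation of egg laying. The existing controls answer the colleague's objection, and the raw counts will show whether off-food restraint or on-food laying was lost.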